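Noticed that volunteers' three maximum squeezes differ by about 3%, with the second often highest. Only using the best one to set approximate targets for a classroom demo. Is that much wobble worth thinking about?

No, 3% is normal for repeated maximum squeezes, and it's actually pretty consistent. The second is often highest because people get a feel for the handle on the first and may tire slightly by the third. Taking the best of three is standard practice, so carry on as you are.

The effect on your targets is tiny. With a maximum of 40 kg, a 3% difference is 1.2 kg, which moves a half-strength target by just 0.6 kg. Your volunteers are unlikely to feel that.

For a smooth demo, this routine is plenty:

1. Adjust the handle to fit and give one gentle practice squeeze.
2. Take three squeezes of about three seconds each, with 30 to 60 seconds of rest between them and the same encouragement each time. If the queue is long, the best of two will do.
3. Keep the same hand and arm position for the demo, since changing either can matter more than the wobble you've noticed.
4. Set targets at around 20%, 50% and 80% of the best squeeze, so that they feel clearly different, and keep the hardest holds brief.

I'd only take an extra squeeze if someone's last attempt beats the others by more than about 10%, which suggests they were still warming up.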